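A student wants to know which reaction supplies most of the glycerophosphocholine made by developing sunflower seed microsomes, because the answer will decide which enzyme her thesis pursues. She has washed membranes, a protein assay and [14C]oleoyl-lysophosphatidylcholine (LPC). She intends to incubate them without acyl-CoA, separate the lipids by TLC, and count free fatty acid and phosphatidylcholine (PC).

**1. How should she decide how much LPC to add?**

She should first measure what the membranes contain. A generous dose seems safe, but a large excess can make free fatty acid the main product where transacylation to PC would otherwise dominate. She could end up pursuing the wrong enzyme.

She isolates LPC from a membrane extract by TLC and quantifies its fatty acid methyl esters by gas chromatography against an internal standard. Multiplying nmol/mg by the protein per tube gives the endogenous amount, E. Her addition, A, should equal E or fall just below it. She then follows the reaction for about 15 minutes at 30 °C. Evidence for the dose effect is thin, so she also tries 0.5, 1, 2 and 5 times E.

**2. Which products should she count?**

She needs diacylglycerol (DAG) too, since its label probably comes from new PC. She develops plates halfway in chloroform/methanol/acetic acid/water (90:15:10:3), dries them, and develops fully in heptane/diethyl ether/acetic acid (70:30:1). T is the counts in PC plus DAG, and H is the counts in free fatty acid.

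Phospholipase A2 digestion should show PC labelled about equally at both positions, whereas about 90% at sn-1 indicates residual acyl-CoA. With choline-labelled LPC, she should find labelled PC and glycerophosphocholine. Labelled phosphocholine would suggest DAG production by phospholipase C.

**3. How do the counts identify the main source of glycerophosphocholine?**

Transacylation consumes two LPC molecules per glycerophosphocholine released, and hydrolysis consumes one. Transacylation's share is therefore (T/2)/(T/2 + H), which exceeds half only when T exceeds 2H.

For amounts, she uses S = stock specific activity × A/(A + E), assuming both LPC pools mix and react alike. Transacylation yields about T/(2S) nmol and hydrolysis H/S nmol. Using the stock value would roughly halve both. These answers apply to isolated membranes and do not establish flux in seeds.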